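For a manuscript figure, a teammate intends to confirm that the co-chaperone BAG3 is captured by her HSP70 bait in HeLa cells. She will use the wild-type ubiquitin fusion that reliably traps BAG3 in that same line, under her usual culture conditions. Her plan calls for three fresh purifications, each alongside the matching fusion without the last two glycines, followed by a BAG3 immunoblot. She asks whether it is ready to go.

How well a ubiquitin trap captures partners depends on the particular bait, and success does not necessarily carry over to a relative. In U2OS cells, for instance, a wild-type design that suits HSP70 yields scarcely any significant partners for HSC70, which requires K48R ubiquitin. That is the reason to compare the two ubiquitins when moving to a new bait or cell type.

She is making neither move. Her confidence comes from this very construct, in these very cells, capturing the one protein she wants to confirm. A pilot would ask whether the trap recovers a known partner, and she already has that answer. Rebuilding would add work and change the reagent in what is meant to be a repeat.

She should purify from equal amounts of lysate, check that the trap and its nonconjugating control are expressed comparably, and look for a shifted BAG3 band enriched in the trap lanes of each replicate. The plan is approved as written, with the existing wild-type fusion.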